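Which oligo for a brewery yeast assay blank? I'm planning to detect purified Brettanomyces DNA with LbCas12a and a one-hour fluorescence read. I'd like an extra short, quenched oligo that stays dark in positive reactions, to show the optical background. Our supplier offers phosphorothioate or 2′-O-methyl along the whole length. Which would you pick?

Neither, because activated LbCas12a cuts short reporters fully modified with either one, so your blank would brighten in positive wells. Locked nucleic acid (LNA) at every position protects them completely in vitro. Leave no DNA positions, since partial LNA merely slows or redirects cutting.

Experience differs between labs, so run your oligo next to plain DNA, each with and without yeast target, for two hours. It should sit at its no-target level while the DNA signal climbs. Buy full LNA, and use it as your blank once it passes.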